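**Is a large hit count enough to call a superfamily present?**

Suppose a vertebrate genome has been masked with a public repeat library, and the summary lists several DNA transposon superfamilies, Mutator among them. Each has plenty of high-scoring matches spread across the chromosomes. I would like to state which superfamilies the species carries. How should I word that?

**Best answer:** Strong matches show that the genome contains a library sequence, whose name may still be wrong. A single misnamed entry can supply every hit for a superfamily. Before claiming presence, retrieve each family's consensus, translate all six frames, and align the products with curated transposase domains from the named superfamily, keeping your candidates out of the references. Require the catalytic DDE triad and neighbouring motifs to line up. Where no family meets that standard, say "none confirmed" and list the hits separately, since decayed elements can also fail.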